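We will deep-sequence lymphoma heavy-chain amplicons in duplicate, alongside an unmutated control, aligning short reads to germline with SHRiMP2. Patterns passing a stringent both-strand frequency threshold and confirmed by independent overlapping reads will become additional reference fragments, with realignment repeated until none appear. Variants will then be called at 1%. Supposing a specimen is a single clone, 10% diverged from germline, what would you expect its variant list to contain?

Let's follow one rearranged heavy-chain sequence. Across roughly 300 bases of V segment, 10% divergence gives about 30 substitutions, shared by every tumour template. Mutations under a primer could reduce amplification and would be overwritten in the product, so we only see those between the primers. PCR and sequencing add errors, but these mostly stay below 1% with adequate input, and the duplicates and unmutated control expose the exceptions.

Alignment is where we could lose most. A 50-base read would average five mismatches, with more in hotspots, so a single pass would discard many real reads and distort frequencies. Here, though, reads from the less mutated stretches establish new reference fragments, which recruit overlapping reads further into each cluster. Repeating this should recover most or all of the V segment. A very dense cluster or an insertion could still stall it, leaving a visible coverage hole, and the junction has no germline counterpart to be scored against.

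Could we instead build errors into the reference? An error would need high frequency, both strands and independent overlapping support, which is unlikely. Adding a fragment also cannot create reads that carry it, provided we count each read once in germline coordinates.

We should therefore get the clone's roughly 30 substitutions, all at similarly high frequency, approaching 100% if its rearrangement dominates the amplicon, and little or nothing near 1%. Normal B-cell templates would lower those frequencies together. A reproducible lower-frequency set in well-covered sequence would suggest subclones from ongoing hypermutation, which a uniform clone would lack.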